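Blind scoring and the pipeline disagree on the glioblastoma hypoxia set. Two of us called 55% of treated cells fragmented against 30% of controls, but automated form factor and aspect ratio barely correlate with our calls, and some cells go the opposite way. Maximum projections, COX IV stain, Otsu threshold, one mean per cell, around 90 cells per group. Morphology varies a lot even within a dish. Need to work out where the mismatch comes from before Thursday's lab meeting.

The likeliest culprit is segmentation, because projection and Otsu merge crowded fragments into apparent networks. Overlay the masks on the ten worst disagreements and five agreements.

- If fragments are joined, use background subtraction and local thresholding on single slices or in 3D.
- If dim tubules are broken or missing, compare intensity between groups, since hypoxia can alter COX IV. Threshold locally now and confirm with TOM20 later.
- If the masks look right, cell means may be overweighting specks. Try the fraction of mitochondrial area in small, round objects.
- If the reversed cells contain mostly dots, look for buds or dumbbells, since round mitochondria may score higher on both indices while dividing. Compare size instead, confirming later by electron microscopy if needed.

Fix the settings on that subset, rerun the rest, and plot per-cell values against your calls, by dish. If they still disagree on Thursday, lead with the blind scores and agreement between scorers, and show the overlays.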